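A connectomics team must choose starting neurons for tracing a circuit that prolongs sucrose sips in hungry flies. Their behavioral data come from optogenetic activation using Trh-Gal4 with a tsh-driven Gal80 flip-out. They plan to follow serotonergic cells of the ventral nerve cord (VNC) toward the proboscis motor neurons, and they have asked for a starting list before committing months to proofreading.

The list must cover every cell that could have caused the behavior. Light excites all cells carrying the effector, and this flip-out can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. Longer sips therefore implicate the three groups jointly. Tracing only from the VNC could miss the circuit, especially as the SEL cells appear, by position alone, to be sugar-responsive. Image the effector with serotonin co-staining in several flies, and start from every labeled group. Narrow to the VNC only if the effect survives verified removal of brain expression.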